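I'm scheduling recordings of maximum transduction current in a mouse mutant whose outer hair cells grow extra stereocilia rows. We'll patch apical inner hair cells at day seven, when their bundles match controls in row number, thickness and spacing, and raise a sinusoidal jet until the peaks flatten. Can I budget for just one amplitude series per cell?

Extra rows make me ask whether the stimulus can reach a whole structure before damaging it. Where it can't, both weak and strong drives understate the maximum. In malformed bundles, some rows are probably understimulated, and a harder sinusoid can tear them apart. Those cells call for a safe amplitude, an excitatory step between two bursts, and a comparison of the responses.

That difficulty requires a malformed bundle on the cell being recorded, however. Your extra rows are on outer hair cells, and your pipette collects current from an inner hair cell with ordinary architecture.

So yes, budget one series per cell. Increase the sinusoid to saturation as planned, and take the peak-to-peak current as your maximum.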